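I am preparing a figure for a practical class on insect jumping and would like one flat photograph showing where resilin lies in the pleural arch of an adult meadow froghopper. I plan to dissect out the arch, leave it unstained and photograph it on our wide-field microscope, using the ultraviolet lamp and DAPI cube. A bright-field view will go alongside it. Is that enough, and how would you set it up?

Yes, that is enough. Blue fluorescence becomes misleading when these arches are scanned on a confocal at 405 nm, where the chitinous cuticle glows blue itself. Three-dimensional mapping of that kind calls for Acridine Orange. You want a two-dimensional view under wide-field ultraviolet, which reveals resilin in adult froghopper arches without any stain.

Expose the arch and remove the muscle that covers it. If it is hard to pick away, use hyaluronidase/trypsin at 0.5 mg/ml for five hours at 37°C. Keep proteinase K and collagenase away from the specimen, since they digest this resilin.

Lay the arch in saline with the face you want to show towards the objective. A DAPI cube with excitation at 352–402 nm and emission at 414–477 nm is suitable. Choose an exposure that leaves the brightest area unsaturated, then take the bright-field picture without moving the specimen.

Add a scale bar, give the filter bands in the caption, and label the bright blue region as resilin. Go ahead with the unstained photograph.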